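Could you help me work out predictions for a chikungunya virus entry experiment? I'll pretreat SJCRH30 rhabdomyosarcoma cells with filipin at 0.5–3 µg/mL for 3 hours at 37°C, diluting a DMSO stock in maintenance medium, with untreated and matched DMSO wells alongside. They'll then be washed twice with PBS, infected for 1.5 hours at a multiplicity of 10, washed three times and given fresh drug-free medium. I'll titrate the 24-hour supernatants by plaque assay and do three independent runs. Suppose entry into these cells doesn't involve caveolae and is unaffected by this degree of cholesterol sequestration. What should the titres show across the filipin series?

Filipin binds membrane cholesterol and can make cells leaky, so a three-hour exposure raises the question of whether cell damage could lower yield and mimic an entry block. It would take a lot of damage. At a multiplicity of 10, nearly every susceptible cell is infected, and yield roughly follows the number of productive cells. Losing 20% of them would lower the titre by only about 0.1 log, well within the roughly twofold scatter of plaque assays. A convincing tenfold fall would require losing about 90% of productive capacity.

That is unlikely here. Your 0.5–3 µg/mL range lies within the concentrations normally used on live cells, the drug is washed out before infection, and virus production takes place in drug-free medium. Injury on that scale would also usually be obvious as rounding and detachment when you wash the wells.

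The titres should therefore be essentially flat across the series. Every filipin dose should give about the same 24-hour PFU/mL as the matched DMSO and untreated wells, with differences of roughly 0.3 log or less and no consistent dose trend over the three runs. Virus will enter by its usual caveolae-independent route, such as clathrin-mediated endocytosis or macropinocytosis, and replicate normally.

Plot log titre against dose, comparing each run with its own DMSO control, and expect yields scattered around 100% of that control.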